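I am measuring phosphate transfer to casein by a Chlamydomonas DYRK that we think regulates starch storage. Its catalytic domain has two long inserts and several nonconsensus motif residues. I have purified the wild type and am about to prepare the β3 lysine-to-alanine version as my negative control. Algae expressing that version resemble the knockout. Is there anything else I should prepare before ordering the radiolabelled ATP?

Yes, make more mutants. In such an unusual DYRK, the lysine substitution can leave about half the activity, even while acting as a strong dominant negative. Far weaker enzymes may produce no phenotype.

Add activation-loop tyrosine-to-phenylalanine, atypical loop-residue and catalytic-aspartate substitutions. Assay equal amounts together, with replicates, under linear conditions and beside a mock purification. Calculate 100 × (mutant − mock) / (wild type − mock), and adopt a well-behaved variant scoring near zero. Evidence for this tolerance is thin, so let your casein assay show whether your enzyme shares it.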